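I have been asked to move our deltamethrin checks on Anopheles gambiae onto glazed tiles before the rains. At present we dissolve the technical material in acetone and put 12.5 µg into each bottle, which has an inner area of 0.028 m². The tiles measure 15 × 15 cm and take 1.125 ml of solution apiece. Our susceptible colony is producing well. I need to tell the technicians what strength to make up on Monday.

Most people would start by matching the bottle's dose per square metre, and I only need to check whether anything here rules that out. It fails for compounds that need the adjuvant MERO, such as clothianidin and flupyradifurone. Those can be roughly 10 to 200 times less potent on tiles, so I would have to settle the MERO level and then rebuild the dose range. Our deltamethrin goes on in acetone alone, and pyrethroids applied that way perform similarly on both surfaces. Matching by area will do.

The bottle carries 0.0125 mg ÷ 0.028 m², or 0.446 mg/m². A tile covers 0.0225 m² and therefore needs about 10 µg. Dividing by 1.125 ml gives 8.9 µg/ml, which is what I will ask for.

We will include acetone blanks and run the susceptible colony and standard bottles beside the field mosquitoes. If colony females survive on treated tiles, I will examine the assay first. Tile discriminating doses have not been validated, so our formal report will use the bottle results.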